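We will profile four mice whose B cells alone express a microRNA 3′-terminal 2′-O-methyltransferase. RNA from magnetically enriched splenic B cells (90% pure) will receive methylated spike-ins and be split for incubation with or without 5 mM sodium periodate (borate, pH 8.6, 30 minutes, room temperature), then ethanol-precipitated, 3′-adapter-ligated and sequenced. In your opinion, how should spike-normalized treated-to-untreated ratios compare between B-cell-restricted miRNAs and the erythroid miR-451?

B-cell-restricted miRNAs should have much higher ratios than miR-451. Their ratios should approach 1 if methylation is nearly complete, while miR-451 should fall close to zero.

Periodate cleaves the adjacent 2′ and 3′ hydroxyls of an unmodified terminal ribose, leaving a dialdehyde that cannot accept the adapter. A terminal 2′-O-methyl group prevents this reaction. The stated conditions are suitable, and no separate β-elimination is needed because oxidation already blocks ligation. Methylated spike-ins correct for recovery and sequencing depth, so each ratio approximates the methylated fraction of that miRNA. Methylated ends can ligate less efficiently, which would lower the ratios of partly methylated species without reversing the ranking.

Could the 10% of contaminating cells blur the comparison? They will lower the ratios of miRNAs shared between cell types, but contribute little to B-cell-restricted ones. Residual erythroid cells supply miR-451 and lack the enzyme, making it a useful internal check on oxidation. The contrast should appear in all four mice and would support selective protection of B-cell miRNAs.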